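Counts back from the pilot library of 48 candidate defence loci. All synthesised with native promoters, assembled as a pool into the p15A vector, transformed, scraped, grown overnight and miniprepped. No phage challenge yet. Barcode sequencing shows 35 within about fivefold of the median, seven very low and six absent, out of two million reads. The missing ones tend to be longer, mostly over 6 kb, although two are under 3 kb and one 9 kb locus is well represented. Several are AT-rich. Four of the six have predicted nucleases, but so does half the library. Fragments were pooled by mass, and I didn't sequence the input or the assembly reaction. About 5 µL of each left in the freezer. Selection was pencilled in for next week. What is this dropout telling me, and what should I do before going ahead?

My best bet is length bias in library construction, with a few toxic loci on top. Pooling by mass gives a 9 kb fragment a third as many molecules as a 3 kb one, and assembly and transformation widen that gap. The two short absentees are better candidates for toxicity or faulty fragments. AT-rich DNA can drive spurious expression, but four nucleases out of six is consistent with chance.

1. Check the 13 loci for overlap, barcode and primer-site errors, and review their synthesis QC.
2. Sequence barcodes from 1 µL each of the input and assembly, amplifying across a vector junction for the latter. Absence from the input means synthesis or pooling, loss at assembly means joining, and later loss means transformation or toxicity.
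3. Meanwhile, assemble the 13 individually at a 2:1 molar insert-to-vector ratio, electroporate and plate at 30°C. Tiny colonies or mutated inserts suggest toxicity. This can depend on the host, so if you used a cloning strain, try those assemblies directly in your selection strain, or move them to an inducible or single-copy vector.
4. Add verified clones back, and skip the overnight growth, which amplifies fitness differences.

Go ahead next week with the 35, including a starting sample and a no-phage control, and run the rescued loci later if necessary. Record those 13 as untested until then.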